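Cut a fission yeast chromosome near its dispensable tip, and nearly every cell may survive. The broken end is eaten back to a repeated sequence, which recombines to gain a new tip. An experimenter who measures nuclease activity by killing will conclude that an efficient enzyme does nothing.

A similar false verdict can befall the enzymes that select amino acids for certain fungal peptides. Their standard assay detects the reverse of the activating reaction. An enzyme can activate its substrate and still score zero, probably because its reaction goes almost entirely one way.

Both measurements sit one step beyond the activity of interest, and that step is not guaranteed. The following case shows how to anticipate such a gap.

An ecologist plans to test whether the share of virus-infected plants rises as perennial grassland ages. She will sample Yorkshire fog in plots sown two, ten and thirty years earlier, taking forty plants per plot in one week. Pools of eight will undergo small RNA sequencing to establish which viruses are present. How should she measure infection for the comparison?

The convenient measure, viral read count, is again a step removed. Infection is equivalent to cutting or activation, while the host's manufacture of small RNAs is equivalent to death or reversal. Reliance on reads will tend to undercount infections. If silencing weakens in long-standing infections, which is plausible but unestablished, the old plots could suffer most, and a real rise could be flattened or reversed.

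Whatever the explanation, a pool consisting mostly or wholly of RT-PCR-positive plants can yield too few viral small RNAs to be called positive, even at great depth. Abundant reads from a young plot thus say nothing about the detection limit in an old one.

She should hold back RNA from every plant and use sequencing to draw up the virus list. Each pool, whatever its reads, then receives a controlled RT-PCR for each listed virus, with products verified by sequence. Wherever a pool amplifies, its eight plants are tested separately. The quantity to compare across ages is positives out of forty per plot, with its binomial interval.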